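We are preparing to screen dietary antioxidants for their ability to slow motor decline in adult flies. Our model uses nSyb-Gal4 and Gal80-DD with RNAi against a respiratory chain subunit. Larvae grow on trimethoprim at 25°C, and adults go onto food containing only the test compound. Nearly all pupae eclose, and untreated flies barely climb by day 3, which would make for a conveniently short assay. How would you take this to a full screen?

Fix the rearing first, because you may be asking compounds to undo developmental injury. At 25°C, trimethoprim and Gal80-DD leave enough Gal4 active for RNAi to damage growing neurons. Raise the crosses on 1 mM trimethoprim at 18°C through pupation, then shift new adults to 25°C without trimethoprim. Before screening, require day-1 climbing to match control RNAi, and examine neuronal mitochondria in larvae and day-1 adults. Neither good eclosion nor a blank reporter excludes early knockdown. Pilot this with your line, since the evidence is narrow and slight leak can persist.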